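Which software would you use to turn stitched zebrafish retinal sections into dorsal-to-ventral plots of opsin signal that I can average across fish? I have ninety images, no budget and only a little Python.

I'd use Fiji, which is free and makes ninety images manageable with a recorded macro.

- Trace the photoreceptor layer from dorsal to ventral margin with a segmented line wide enough to cover the outer segments. Save it in the ROI Manager and note the nerve position for reference.
- Run Plot Profile on each opsin channel, subtract background and export a CSV.
- In Python, scale position from -1 to +1 with zero halfway along the trace, then use pandas to average into 50 bins. The nerve lies ventrally, so centring on it would plot some ventral signal as dorsal.
- Average within each fish first, keeping opsins separate, then plot the group mean and confidence interval with seaborn.

A spreadsheet also handles the binning, and QuPath is better for very large stitches. Normalise to controls stained and imaged alongside, because scaling to each image's maximum hides uniform loss.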